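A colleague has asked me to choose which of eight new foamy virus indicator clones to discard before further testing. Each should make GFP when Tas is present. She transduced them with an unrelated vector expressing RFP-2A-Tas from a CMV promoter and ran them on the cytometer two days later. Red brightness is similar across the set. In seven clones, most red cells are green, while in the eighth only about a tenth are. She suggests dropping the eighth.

The standard move is to blame low overlap on the indicator, which can wrongly condemn a good clone when a foamy virus drives RFP independently of Tas. In that setting, most red cells may never have started making Tas. Here, though, CMV drives both proteins from one reading frame, so red cells have Tas without relying on the weak viral internal promoter. Similar red brightness suggests a similar supply in every clone. The eighth really does respond poorly. I will drop it and pass the other seven on for testing.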